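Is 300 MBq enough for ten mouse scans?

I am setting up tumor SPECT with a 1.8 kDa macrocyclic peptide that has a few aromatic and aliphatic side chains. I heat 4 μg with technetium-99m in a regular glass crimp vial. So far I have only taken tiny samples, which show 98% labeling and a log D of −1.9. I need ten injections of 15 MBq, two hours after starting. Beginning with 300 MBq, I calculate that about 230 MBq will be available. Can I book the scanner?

Hold off until you have emptied a vial and put it back in the dose calibrator. With so little of that kind of peptide, regular glass can keep more than four fifths of the activity. For now, I would count on less than about 45 MBq, which is three mice at best.

Your 98% describes only the liquid you sampled. Your log D offers no protection either, because a water-loving complex can still have sticky patches. Nor would I trust a calculation from typical binding capacity per square centimeter, which can be low by a factor of two or more.

Here is how to get a dependable batch.

1. Get silanized vials and run labelings with 5, 15 and 30 μg, keeping your real volume and heating schedule. Run your present vial beside them.

2. Draw off each reaction and measure the liquid and the vial separately. Correct the liquid reading to the start time and divide by what you added. That fraction is your recovery.

3. Match activity to mass. For your peptide, 15 μg is 1000 × 15/1800 = 8.3 nmol, so 1000 MBq gives 120 GBq/μmol. If that is more than you need, use part of it. Shrinking the peptide amount brings the sticking back.

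4. Compare biodistribution at several molar activities, noting the peptide mass per mouse, before you consider stripping out cold peptide by HPLC. Tumor uptake can be about twice as high in the middle of the range as at either extreme. A little carrier probably fills sites elsewhere in the body, whereas a lot competes in the tumor.

5. Pick a mass with repeatable recovery and good uptake, and rehearse it at full activity. Book when starting MBq × recovery × purity × 0.79 comfortably exceeds 150 MBq.

The evidence behind these rough sizes is slim, and silanizing does not guarantee full recovery. If your existing vial turns out to release nearly everything, keep it.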